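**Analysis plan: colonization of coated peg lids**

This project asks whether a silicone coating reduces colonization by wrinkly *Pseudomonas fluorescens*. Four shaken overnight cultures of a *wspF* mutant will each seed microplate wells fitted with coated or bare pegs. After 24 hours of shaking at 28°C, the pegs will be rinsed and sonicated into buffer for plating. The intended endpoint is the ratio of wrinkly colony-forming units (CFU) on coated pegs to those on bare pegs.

Every inoculum and every peg harvest will be plated and classified as smooth or wrinkly, colony by colony, against an age-matched ancestor. A wrinkly founder does not ensure a wrinkly population. Variants that make less matrix, probably through suppressor mutations, can multiply overnight and persist in attached growth. If the two surfaces retain them differently, a ratio of totals will misstate the coating's effect on wrinkly cells.

We will allow for a smooth share of roughly 20–40%. This figure is weakly supported and may not transfer to pegs, so only measured proportions will enter the analysis.

Each culture will start from its own wrinkly colony, without further passage. Samples will be dispersed and inspected for clumps, which cause wrinkly cells to be undercounted.

For each type, CFU per peg will equal colonies × dilution factor × recovery volume / plated volume. We will calculate coated-to-bare ratios within each culture for both wrinkly and total CFU. Smooth / (smooth + wrinkly), tabulated before and after attachment, will show when any shift occurred. Conclusions will apply to the measured mixture, because the types may influence each other's attachment.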